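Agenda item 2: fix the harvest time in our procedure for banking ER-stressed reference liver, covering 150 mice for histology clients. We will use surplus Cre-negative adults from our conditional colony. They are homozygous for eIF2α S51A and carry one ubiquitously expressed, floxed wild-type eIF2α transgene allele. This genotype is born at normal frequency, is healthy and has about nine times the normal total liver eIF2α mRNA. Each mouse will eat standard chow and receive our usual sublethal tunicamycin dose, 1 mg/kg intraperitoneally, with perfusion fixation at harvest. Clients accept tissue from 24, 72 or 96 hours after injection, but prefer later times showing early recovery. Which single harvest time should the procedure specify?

Once injected, tunicamycin reaches the liver and kidney, blocks glycosylation and activates PERK within hours. Protection then depends on phosphorylating eIF2α at serine 51, which in these mice only the transgene product allows. Without Cre the transgene should remain intact, so excision is not my concern, and standard chow adds no further challenge.

The ninefold mRNA figure looks reassuring, but that message must be translated and its product assembled with limited β and γ subunits, in competition with S51A protein from two endogenous alleles. Unassembled protein may simply be degraded. Total mRNA therefore does not tell us what fraction of working eIF2 can be phosphorylated. Partial phosphorylation can suffice to inhibit eIF2B, so rescue may be adequate, but normal births and good health demonstrate that only for everyday demands. A liver measurement also says nothing about protection in the kidney.

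By 24 hours, the liver should show established ER stress and fat accumulation, and even poorly protected animals are likely to be alive for perfusion. Over the next two or three days, normal mice begin to recover, whereas mice that restrain translation inadequately may progress to organ failure. Nothing stated shows that your usual dose is sublethal in this genotype. An animal that dies overnight cannot be perfused, so a late harvest could lose much of the cohort and bank selected survivors, with continuing injury mislabelled as recovery. Client preference does not justify that exposure across 150 mice when the earlier tissue is acceptable.

Specify 24 hours, and describe the tissue as acute ER stress with the full genotype stated. Deterioration or death by 72 to 96 hours is an unproven risk, but I am fairly confident that 24 hours is the most dependable choice for a usable bank.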